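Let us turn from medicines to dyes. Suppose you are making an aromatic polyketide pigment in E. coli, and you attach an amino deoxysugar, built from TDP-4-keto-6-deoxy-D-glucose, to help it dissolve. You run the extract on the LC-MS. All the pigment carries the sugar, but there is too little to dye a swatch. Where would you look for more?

You may say the synthase, since nothing awaits a sugar. But adding sugar genes can itself crush polyketide output. So grow a matched strain without them, and divide your total molar pigment by its total. If the answer is far below one, delete the precursor's competing routes, rmlC, wecDE and vioAB, wherever present, and keep rmlA and rmlB. With macrolides, that can bring roughly tenfold more despite complete glycosylation. For pigments the gain is uncertain, so compare glycoside titres with the parent in triplicate.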